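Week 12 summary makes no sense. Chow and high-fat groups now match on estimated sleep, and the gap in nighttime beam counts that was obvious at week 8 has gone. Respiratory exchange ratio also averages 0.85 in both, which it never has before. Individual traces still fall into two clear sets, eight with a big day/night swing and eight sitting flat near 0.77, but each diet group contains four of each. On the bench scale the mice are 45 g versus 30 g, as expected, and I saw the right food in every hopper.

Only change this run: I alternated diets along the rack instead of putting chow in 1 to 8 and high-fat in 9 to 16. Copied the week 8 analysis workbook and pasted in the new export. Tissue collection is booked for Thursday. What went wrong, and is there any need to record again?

Your copied workbook is almost certainly still assigning positions 1 to 8 to chow and 9 to 16 to high-fat. With the diets alternated, that puts four mice from each diet in each group, exactly as you see, and averages away the differences. You should not need to record again, so keep Thursday's booking.

The traces show that the diet effect is still there. The eight with a large day/night swing in respiratory exchange ratio look like chow mice, and the eight flat near 0.77 look like high-fat mice. To confirm, list the positions of the flat traces. They should be all odd or all even, assuming the channels follow rack order, and should match the 45 g animals.

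Save an untouched copy of the export, then reassign the groups from your cage cards or loading record. Do not assign them from the traces, since that would be grouping by outcome. Check the summary formulas as well as the labels, because averages over fixed ranges will ignore a relabeling. Also replace any animal IDs, body weights or lean masses left from week 8, and make sure the light and dark windows line up with the new timestamps.

Once corrected, the respiratory exchange ratios should separate cleanly, and the nighttime activity gap will probably return. Estimated sleep may still match, because beam scoring can miss the extra sleep of obese mice. Report the counts as locomotor activity, since it would take EEG to establish whether sleep differs.

If a trace disagrees with your records, check that cage's ID and which gas line and beam channel it was connected to. Only an assignment you cannot recover would justify excluding an animal or repeating the run, and it is worth verifying IDs against positions now, while the mice are still available.

Keep alternating the diets, as it protects against rack position effects. For future runs, add a sheet listing channel, animal ID, diet and current weight, and have every formula look up the group from there.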